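A well of digested tissue matrix can lose fluorescence just as its crosslinking reaction should be adding some. Peroxidase and peroxide reduce its native glow, perhaps by oxidising it. Controls lacking peroxide miss the loss, and crosslinking is underestimated.

A bacterial culture in dark wood extract can likewise seem not to grow. The cells fade the medium while clouding it, and the two changes offset each other in optical density. Uninoculated blanks miss the fading. Both controls omit the event that shifts the background.

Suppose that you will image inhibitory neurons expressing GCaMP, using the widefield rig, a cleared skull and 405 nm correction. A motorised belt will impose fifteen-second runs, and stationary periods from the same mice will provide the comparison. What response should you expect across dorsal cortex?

The stationary periods have the same gap, since they omit running's effects on everything else in the optical path. Blood corresponds to the fading medium. Through cleared skull, onset can brighten the image rapidly, possibly by constricting vessels, and then darken it slowly, even without a calcium indicator. Your trace may thus suggest recruitment followed by suppression, whatever the neurons do. The 405 nm signal samples tissue differently and may not cancel this.

1. Express calcium-insensitive GFP in the same cell type in control mice, with identical surgery.
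2. Give them the same belt runs and processing, and inspect early and late windows for residual signal.
3. Estimate GCaMP minus GFP by region, treating the difference as approximate, and claim only clear excesses.
4. Prefer glass windows for both groups. Expect them to remove most of the fast artifact, but not the slow decline.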